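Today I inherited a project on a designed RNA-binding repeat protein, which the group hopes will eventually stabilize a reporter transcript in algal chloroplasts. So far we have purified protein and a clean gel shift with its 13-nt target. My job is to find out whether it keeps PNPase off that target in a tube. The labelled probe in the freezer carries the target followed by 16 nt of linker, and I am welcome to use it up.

The 16 nt of linker lie on the side that PNPase attacks. Once engaged there, the enzyme may push the protein off and consume the target, and a tail half that long can apparently suffice. An empty lane could make us discard a good binder.

I will order a target that stops 0–1 nt past the site, ends in a 3′ hydroxyl and carries a 5′ label. After binding and digestion, I will measure how much stays full length relative to protein without enzyme. I expect no smaller product, and partial survival would count. To believe it, I need more survival with more protein, degradation when BSA is substituted, and no protection of a similar nonbinding RNA. If nothing survives, I will check that the trimmed RNA still shifts.

The case for trimming rests on one yeast protein, and experience elsewhere is mixed, so the freezer probe goes alongside to show whether ours tolerates a tail. Locating the protein's edge is a separate job for tailed RNA and Dis3. Neither result would establish stabilization in algae.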